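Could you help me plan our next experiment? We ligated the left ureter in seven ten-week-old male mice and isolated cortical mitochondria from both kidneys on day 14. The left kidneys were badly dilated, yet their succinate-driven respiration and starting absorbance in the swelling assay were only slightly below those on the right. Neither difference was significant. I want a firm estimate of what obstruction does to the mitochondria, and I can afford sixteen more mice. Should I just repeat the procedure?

Randomize those sixteen between ligation and sham surgery. Your right kidneys may be impaired too, given their extra workload and exposure to circulating signals. By day 14, that side can lose roughly half its succinate respiration, though the evidence is limited. More left-right pairs cannot reveal a shared loss.

Harvest both groups on day 14 and assay them together at equal protein concentration. For every endpoint, give confidence intervals for obstructed minus sham, contralateral minus sham and the within-mouse difference. The first answers your question. Your existing data cannot separate little effect from injury on both sides.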